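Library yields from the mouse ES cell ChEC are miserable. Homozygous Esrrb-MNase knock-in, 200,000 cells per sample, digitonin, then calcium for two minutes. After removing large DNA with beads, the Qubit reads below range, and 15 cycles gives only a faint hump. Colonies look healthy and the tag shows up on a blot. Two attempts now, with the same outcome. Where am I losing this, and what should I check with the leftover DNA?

Most likely, two minutes releases few small fragments, so your cut DNA leaves with the large fraction. Run unselected DNA, or eluted discarded beads, on a TapeStation, with a no-calcium control if available.

1. If it's intact, try 2, 10 and 30 minutes with 2 mM calcium at 30°C. Also check permeabilisation with trypan blue, titrating digitonin from 0.01 to 0.05%.
2. If small fragments are present, cleanup is losing them. Keep the first bead supernatant, ethanol precipitate with glycogen, and use about 1.8x beads after ligation.
3. If total DNA is well below a microgram, you're losing cells or DNA earlier. Immobilise cells on concanavalin A beads.

Below-range Qubit readings are common even when ChEC works, so sequence that hump shallowly for Esrrb motifs. If yields stay poor, use a million cells.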